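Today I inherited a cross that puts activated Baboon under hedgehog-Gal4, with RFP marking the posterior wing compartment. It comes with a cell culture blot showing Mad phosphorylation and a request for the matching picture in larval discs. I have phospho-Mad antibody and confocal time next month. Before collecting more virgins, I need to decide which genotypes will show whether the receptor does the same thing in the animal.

What will those posterior cells be doing before Baboon acts? Near the compartment boundary, they already make abundant phospho-Mad through Thickveins and Punt. The unstimulated cells on that blot had hardly any, so it couldn't have revealed interference.

I need two predictions. Baboon's own contribution should be small, because dSmad2 outcompetes Mad as its substrate. The existing contribution may shrink, because a flood of Baboon probably takes Punt from Thickveins. Together, those could make my posterior stripe darker than normal.

So my most useful additions are Baboon with UAS-punt and UAS-punt by itself. If the combination restores or overshoots the signal while Punt alone changes little, titration becomes plausible. I still won't have excluded Punt simply making Baboon more active.

I'll map the RFP, use the anterior stripe to verify staining, and search the dim posterior edge for gain. Thickveins RNAi will show me what loss looks like. Evidence for suppression is sparse, and this driver may be too weak to cause it, so I'll compare expression strengths and confine my conclusions to larvae.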